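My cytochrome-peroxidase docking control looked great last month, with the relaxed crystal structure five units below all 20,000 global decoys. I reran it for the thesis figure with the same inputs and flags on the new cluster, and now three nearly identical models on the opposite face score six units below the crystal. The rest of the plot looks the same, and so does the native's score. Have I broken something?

Probably not. With the native's score and the rest of the plot unchanged, my bet is that new random seeds found a narrow false minimum that last month's run missed. Three hits in one run and none in another is quite compatible with chance.

I'd check in this order:

- Rescore the three models on the old installation, or rescore a batch of old decoys on the new one. Matching scores argue against a version or database difference. If they differ, use one build throughout.
- Inspect the haems, their iron ligation and the per-residue energies. A missing cofactor or bad parameters can create an artificial pocket, in which case fix the inputs and rerun. Check the logs for duplicate seeds too, which could make one hit look like three.
- Run about 500 local docking trajectories from both the new pose and the crystal, with identical refinement, and compare interface scores. If the native catches up, it was under-relaxed. If the other funnel stays deeper, the score really prefers it.

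Cytochrome c peroxidase does have a weak second site for cytochrome c, so compare with that if it's your pair, though a good score alone isn't evidence of binding.

If the minimum holds, pool both runs for the figure and label it. The control then shows a native funnel alongside a deeper, rarely sampled competitor. If it doesn't, run replica-exchange docking followed by the same refinement before claiming that the native is lowest. Each random start explores only its own neighbourhood, so even 100,000 can miss a deeper funnel.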